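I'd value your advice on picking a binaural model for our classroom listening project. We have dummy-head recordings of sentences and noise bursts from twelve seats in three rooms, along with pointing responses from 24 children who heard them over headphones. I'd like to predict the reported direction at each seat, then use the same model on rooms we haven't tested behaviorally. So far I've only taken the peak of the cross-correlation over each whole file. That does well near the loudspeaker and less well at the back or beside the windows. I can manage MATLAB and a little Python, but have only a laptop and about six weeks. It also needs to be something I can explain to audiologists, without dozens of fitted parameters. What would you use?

I'd use Faller and Merimaa's interaural coherence model. It extends your cross-correlation by keeping only moments when the two ears receive very similar signals. Whole-file analysis mixes in reflections, which probably explains your difficult seats. You can tell audiologists that it listens for clean glimpses of the source.

- Filter into about 20 gammatone bands from 200 Hz to 4 kHz, then rectify and low-pass filter.
- Compute running normalized cross-correlation over ±1 ms with a 10 ms time constant.
- Keep moments with adequate energy and high coherence, trying thresholds from 0.90 to 0.99.
- Convert time differences to angles using anechoic responses from the same dummy head, starting with bands below 1.4 kHz, and take the histogram peak.

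Fit only the threshold and perhaps a pointing scale factor. Train on two rooms and test on the third in rotation, comparing against your current method. Agreement between random halves of the children shows roughly how well any model could do. This fits comfortably on a laptop in six weeks.

If window seats still fail, add onset weighting, because a strong early reflection can be coherent yet misleading. Weight envelope rises in each low-frequency band throughout the sound, since timing during rises tends to favor the direct sound even while a reflection overlaps it. This may not carry over from noise with one reflection to classroom speech, so keep it only if held-out predictions improve. If you prefer ready-made code, dietz2011 in the MATLAB Auditory Modeling Toolbox uses similar coherence-based selection. With either model, fold front-back reversals before scoring, since interaural timing cannot resolve them.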